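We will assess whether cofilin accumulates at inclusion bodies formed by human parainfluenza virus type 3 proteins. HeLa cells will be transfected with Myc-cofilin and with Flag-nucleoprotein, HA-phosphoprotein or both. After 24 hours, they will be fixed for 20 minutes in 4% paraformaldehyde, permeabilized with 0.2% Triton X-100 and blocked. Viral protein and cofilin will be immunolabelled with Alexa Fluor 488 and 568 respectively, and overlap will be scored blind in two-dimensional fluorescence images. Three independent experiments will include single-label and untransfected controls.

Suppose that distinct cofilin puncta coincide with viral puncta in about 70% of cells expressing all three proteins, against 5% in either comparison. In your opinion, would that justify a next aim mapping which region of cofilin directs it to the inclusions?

Cofilin is spread widely through the cytoplasm, so in a two-dimensional image some of its signal will overlap almost any inclusion, including signal from above or below it. That would undermine a score based simply on shared pixels. Here, however, cofilin must form distinct puncta at the same positions as the viral ones, which a diffuse overlying pool would not produce. Chance superposition in flat, adherent HeLa cells is also a poor explanation for coincidence in 70% of them.

The drop to 5% with either viral protein alone fits the biology, since nucleoprotein and phosphoprotein together are needed to build these inclusions. Single-label controls cover bleed-through from bright viral puncta, and blind scoring across three experiments makes the contrast credible.

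Yes, that result would justify the mapping aim. Compare Myc-tagged truncations or surface substitutions with full-length cofilin at similar expression levels, favouring substitutions where possible because cofilin is a single compact domain. The gap between 70% and 5% gives you ample room to detect both partial and complete loss of recruitment.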